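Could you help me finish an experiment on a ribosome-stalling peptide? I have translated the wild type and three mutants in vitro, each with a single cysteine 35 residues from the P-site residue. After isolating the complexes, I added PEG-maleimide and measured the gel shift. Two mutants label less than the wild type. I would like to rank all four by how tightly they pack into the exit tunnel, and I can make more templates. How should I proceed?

Hold off on ranking them, because position 35 may be outside the tunnel in all four. Exposed cysteines label to a plateau that depends on the construct. An extended chain can level off near a quarter while a compact one approaches half, so equating weak labelling with compaction can reverse the order. The cause is unsettled, and your present data establish only accessibility.

1. For every construct, place single cysteines about 20, 25, 30, 35, 40 and 45 residues from the P-site residue. Extend the series if you lack either a protected floor or an exposed plateau.

2. Include compact and extended references. For the latter, use a compaction-blocking proline, or end the chain just before the arrest motif is complete on mRNA without a stop codon. Check that the complete motif keeps its boundary when held that way.

3. Treat all isolated complexes identically, for example with 1 mM of 5 kDa PEG-maleimide for two hours on ice. Quench, precipitate the peptidyl-tRNA and run the gel.

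4. Subtract background and calculate f = shifted/(shifted + unshifted).

5. Divide each f by that construct's own plateau, and report the interval where the ratio crosses one half. This step matters most, since it separates protection from a low ceiling.

6. Rank these boundaries against your references. More protected residues means greater compaction. Expect roughly the low twenties for extended chains and the low thirties for compact ones, although that guide rests on one peptide. As a loose check, at 3.5 Å per extended residue and 1.5 Å per helical residue, a 100 Å tunnel holds about 28 residues, or 34 if ten are helical.

7. Release the chains with RNase and confirm that protected cysteines become reactive. Labelling may still reach only about half.

The boundary cannot distinguish a short helix from diffuse compaction. Measure arrest separately too, because extended mutants can still stall.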